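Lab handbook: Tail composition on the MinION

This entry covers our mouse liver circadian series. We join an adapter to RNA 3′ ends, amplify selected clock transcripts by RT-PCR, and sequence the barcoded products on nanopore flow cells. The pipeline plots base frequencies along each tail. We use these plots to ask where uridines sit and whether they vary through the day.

1. Reserve RNA before ligation, because amplicons may show abundant uridine at the tail's start that other methods barely detect.
2. Make ribodepleted RNA-seq libraries from that reserve. Repeating basecalling cannot exclude preparation bias.
3. Gather a few dozen UTR-to-tail reads per transcript and time point, which suffices to reveal gross disagreement.
4. Compute U count over tail coverage at each position in both datasets, since amount and placement each need confirmation.
5. Interpret only matching features. Label the rest as potentially method-dependent, because neither assay is ground truth.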